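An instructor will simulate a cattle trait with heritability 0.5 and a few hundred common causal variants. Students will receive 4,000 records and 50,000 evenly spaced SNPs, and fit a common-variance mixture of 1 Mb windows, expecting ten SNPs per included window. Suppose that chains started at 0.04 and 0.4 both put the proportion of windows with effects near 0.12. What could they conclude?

Predictors outnumber observations, which raises the question of whether groups are being selected for fitting noise. That seems to require a great many candidates per group for the data available. It is the probable reason why, with 600,000 SNPs and this many cattle, a common-variance model can include almost every window.

Here, though, there are only 50,000 SNPs, and this panel, record count, model and type of trait are the conditions under which direct estimation recovers the proportion. The students can conclude that about 12% of windows carry effects, and should report the posterior mean with its credible interval in the ordinary way.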